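Anyone selecting binding proteins displayed on phage would expect three or four rounds to suffice. Sugar-binding proteins, however, can enrich only modestly per round, possibly because they bind weakly. Rare ones may need eight rounds, and an earlier search suggests that none exists.

Brain slices from old rats invite a similar mistake. After cutting, they develop the ability to weaken their synapses more slowly than younger slices, so the customary rest can leave them looking deficient. In both fields, a conventional stopping point confuses pace with ability.

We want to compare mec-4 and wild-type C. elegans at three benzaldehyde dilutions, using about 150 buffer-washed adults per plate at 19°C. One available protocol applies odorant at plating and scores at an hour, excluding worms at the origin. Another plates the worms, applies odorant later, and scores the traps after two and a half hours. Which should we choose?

The first holds both strains to the faster one's timetable, which penalises any that starts slowly. Here that is mec-4, which stays clumped for roughly 15 minutes after washing. Although the bias is unmeasured, a real enhancement could be missed. Excluding the origin does nothing for worms that left it late. Extra time alone, which helps the phage and slices, also falls short, because latecomers meet an older gradient.

Choose the second protocol. Allow both strains 15 minutes to scatter, or longer for both if clumps remain. Apply odorant and solvent, and add azide after another 5 minutes. At scoring, calculate (odor − control)/(odor + control) from worms paralyzed at the spots.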